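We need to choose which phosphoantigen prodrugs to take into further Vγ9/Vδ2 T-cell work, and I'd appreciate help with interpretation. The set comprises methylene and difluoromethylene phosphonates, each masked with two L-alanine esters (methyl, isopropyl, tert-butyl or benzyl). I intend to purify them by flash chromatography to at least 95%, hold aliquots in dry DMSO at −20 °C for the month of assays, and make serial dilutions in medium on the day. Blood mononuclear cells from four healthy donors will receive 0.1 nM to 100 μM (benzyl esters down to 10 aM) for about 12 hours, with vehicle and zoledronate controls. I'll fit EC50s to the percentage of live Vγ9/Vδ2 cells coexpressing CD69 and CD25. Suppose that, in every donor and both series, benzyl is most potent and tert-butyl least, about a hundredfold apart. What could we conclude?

Let's follow one prodrug molecule from the column onward. It spends up to a month frozen in dry DMSO, with little water and no enzymes, then meets medium on the assay day. Could breakdown create our ranking? For equally potent compounds to look a hundredfold apart, about 99% of the weaker one would have to disappear, in both series. That is implausible in these aliquots, especially as tert-butyl esters resist hydrolysis well unless they meet strong acid.

In warm medium, our molecule may encounter serum esterases before it reaches a cell, and early unmasking would leave it charged and poorly permeable. But that should penalize the readily cleaved benzyl esters more than tert-butyl, so it would tend to narrow our gap.

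Once inside, it needs ester cleavage and then removal of the amino acids before the phosphonate can engage butyrophilin 3A1. A lipophilic benzyl ester enters and is cleaved readily, whereas a bulky tert-butyl ester may remain largely masked through the 12 hours. That delay is a real part of prodrug performance, and it predicts the order we see.

We can conclude that the ester strongly determines cellular potency, with benzyl about a hundredfold better than tert-butyl on both backbones under these conditions. More efficient entry and unmasking are the likely explanation, although the EC50s do not separate them. We should take the two benzyl compounds forward into expansion and target-killing assays, comparing their EC50s, maximal responses and viability, and measuring serum stability before any work in animals.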